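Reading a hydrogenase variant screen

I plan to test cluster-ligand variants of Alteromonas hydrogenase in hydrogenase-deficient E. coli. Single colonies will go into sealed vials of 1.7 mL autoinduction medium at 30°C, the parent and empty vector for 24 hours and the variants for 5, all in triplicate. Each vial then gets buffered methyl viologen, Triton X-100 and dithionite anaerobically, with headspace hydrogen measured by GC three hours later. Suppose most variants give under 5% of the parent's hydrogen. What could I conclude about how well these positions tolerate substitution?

Hydrogen in this assay reflects the amount of mature enzyme in the vial multiplied by its activity. A low reading can therefore mean either a damaged enzyme or very little enzyme.

The decisive risk is the unequal culture time. Autoinduction begins only after the cells have grown enough to exhaust the glucose. Five hours from a single colony at 30°C, the cultures will probably be sparse and largely uninduced, whereas the parent has had 24 hours to grow, express the protein and assemble its metal centres. This could easily produce more than the twentyfold gap observed. The three-hour assay allows no catching up, because detergent, viologen and dithionite halt normal growth and expression. Even a fully functional variant would probably read near the empty vector.

Unequal reagent access is a much smaller concern, since every vial receives the same Triton treatment. Normalizing to total protein would correct for biomass but not for absent induction.

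Nothing can yet be concluded about tolerance to substitution, although cluster ligands may well prove sensitive. The screen should be repeated with all strains grown for 24 hours, recording density and hydrogenase subunit levels. A five-hour parent culture would test the artefact directly and would probably also fall below 5%.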